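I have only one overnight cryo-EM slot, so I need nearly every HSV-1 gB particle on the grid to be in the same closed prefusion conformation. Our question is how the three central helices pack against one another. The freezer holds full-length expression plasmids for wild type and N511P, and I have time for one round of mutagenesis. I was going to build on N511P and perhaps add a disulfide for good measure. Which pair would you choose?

Choose S392C/A527C, and put it into the wild-type plasmid. The background is the bigger decision. Residue 511 is about where the helices kink as gB opens into its primed state, and a proline there holds them splayed. The closed bundle you want needs straight helices just as much as the postfusion form does.

Residues 392 and 527 are neighbors in closed gB and separate when domain II slides down during priming, so joining them should give an essentially all-closed population. Avoid using 532 as the partner, since the loop moves toward it on opening.

Express the double cysteine mutant and wild type side by side in human suspension cells, and use DDM/CHS at pH 8 for extraction. Wild type should itself be about 80% closed, so give it part of the night. It also shows the true shape of the 392 loop, which the cross-link distorts.

Experience with this design is still narrow. Before pooling particles, run three-dimensional subclassification and confirm that the apex is sealed and the helix tips are unbent.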